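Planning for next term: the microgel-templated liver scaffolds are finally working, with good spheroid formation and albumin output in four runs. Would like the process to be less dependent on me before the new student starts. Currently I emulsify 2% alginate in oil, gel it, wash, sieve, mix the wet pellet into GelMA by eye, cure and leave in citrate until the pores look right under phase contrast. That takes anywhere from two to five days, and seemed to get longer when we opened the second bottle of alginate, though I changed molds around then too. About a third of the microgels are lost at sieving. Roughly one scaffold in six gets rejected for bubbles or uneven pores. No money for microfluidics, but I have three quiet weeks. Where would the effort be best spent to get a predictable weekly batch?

My effort is best spent on fixing the microgel loading and replacing "looks right" with a set leaching time. Loading by eye changes how well the pores connect, which could explain both the variable clearance and the uneven pores. The sieving loss is cheap, so I'll just make extra.

In week one, I'll standardize the pellet with one sieve range and one spin, say 300 g for three minutes, then remove the liquid and weigh it. I'll measure what my usual successful mix contains and bracket that ratio, keeping the final GelMA concentration constant. Mixing at 37 °C for a fixed time, briefly spinning out bubbles and using a positive displacement pipette should reduce rejects. Cure temperature, lamp distance and exposure get fixed too.

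In week two, I'll cross both alginate bottles with both molds, using three scaffolds per combination and identical loading. The mold is my first suspect if it is deeper, since doubling thickness can roughly quadruple diffusion time. The second bottle could also have longer chains. Citrate only removes the calcium, and even low-viscosity alginate can be long enough to stay trapped in GelMA. If the delay follows the bottle, I'll compare how quickly the 2% solutions drain from the same pipette, slower suggesting longer chains, then reserve one suitable lot for the year. Leaching will be in 50 mM citrate at pH 7.4 and 37 °C, with at least 50 volumes, rocking and daily changes.

Phase contrast can't show whether dissolved alginate has left, so I'll stain cut spares with Alcian blue each day against plain GelMA and a scaffold from my current method. The standard time will be the slowest to match that reference, plus a day. If that's too long, I'll try thinner molds first, then shorter chains or alginate lyase. Shortening means stirring covered 2% alginate at 80 °C for three days, dialyzing at a 3.5 kDa cutoff and freeze-drying, so I'd start a small batch in week one. It doesn't help in every system, so I'd compare stained centers with and without it and recheck microgel size.

In week three, a colleague will run a batch from my written protocol, with pass and fail photographs, while I keep quiet. I'll then confirm spheroids and albumin before adopting it. Making microgels monthly, storing them sterile and cold in dilute calcium chloride, and casting 25% extra scaffolds a week ahead should keep one bad batch from stopping the work.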